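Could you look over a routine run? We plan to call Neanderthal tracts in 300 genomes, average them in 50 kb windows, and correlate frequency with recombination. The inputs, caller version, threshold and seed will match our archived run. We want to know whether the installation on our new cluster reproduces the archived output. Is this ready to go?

I paused at the correlation, since a variable that makes something easier to detect can seem to make it more common. With Neanderthal ancestry, the longer tracts in regions of low recombination probably do just that. Some callers and thresholds give negative correlations at your scale, and different callers agree well only above several megabases.

To mislead you, though, that error has to be read as biology, or differ between the things you compare. You are comparing one calculation with itself. Any tract missed on the old cluster should be missed on the new one, so the bias may well be there but cannot change your answer. Go ahead with the single caller and the 50 kb windows, and check that the window frequencies and correlation match the archive.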